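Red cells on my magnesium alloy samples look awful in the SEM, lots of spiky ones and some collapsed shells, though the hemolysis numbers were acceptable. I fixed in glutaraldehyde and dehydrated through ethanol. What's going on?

My best bet is a real shape change from corrosion, with some preparation damage on top. Hemolysis measures hemoglobin release across the whole tube, so it misses spiky but intact cells and a few lysed ones on the metal.

- Surface alkalinity is the likeliest cause. Corroding magnesium raises the local pH, producing echinocytes and eventually empty ghosts. Measure the pH, and try a larger, better buffered volume or samples preimmersed in medium for 24 hours.
- Drying can collapse cells, especially straight from ethanol. Use graded steps from 30 to 100%, ten minutes each, then HMDS or critical point drying.
- Washing and fixation can also distort them, and the alloy keeps corroding throughout. Rinse briefly, then fix for about an hour in 1 to 2.5% glutaraldehyde in near-isotonic buffer at pH 7.4.

To tell these apart, process fresh cells on a plastic coverslip alongside the alloy, and view wet mounts from both before fixing. Spikes only with the alloy implicate corrosion, while damage appearing in both after processing implicates preparation. If it remains unclear, compare cells in neutralized and untreated alloy extract, scoring about 200 per condition.

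Also check your hemolysis numbers by incubating dilute lysate with the alloy. Corrosion products can bind hemoglobin and make the result look better than it is. If the wet mounts implicate corrosion and your assay lasted only a few hours, add a 24-hour reading with its own controls, since the spiky cells may lyse later.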